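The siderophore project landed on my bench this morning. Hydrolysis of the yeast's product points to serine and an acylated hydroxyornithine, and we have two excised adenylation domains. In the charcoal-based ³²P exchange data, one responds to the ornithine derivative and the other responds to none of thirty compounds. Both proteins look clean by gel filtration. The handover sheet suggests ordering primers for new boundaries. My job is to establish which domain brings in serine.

The primers can wait. All I know is that the second domain doesn't return label to ATP, which takes reverse adenylation. It could still make the adenylate. Evidence for how often that happens is thin, but overnight hydroxylamine trapping lets me check this protein directly.

I'll revisit the whole panel so that I don't simply assume serine. My tubes will hold 300 µL at pH 8, with 75 mM Tris, 15 mM MgCl₂, 10 mM ATP, 150 mM hydroxylamine, 5 mM substrate and 10 µM domain. They get 16 hours at 30 °C, then an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. I'll spin them, read at 540 nm and subtract individual no-enzyme blanks. A hit must clearly beat the tube without amino acid. The acylated hydroxyornithine binds iron itself, so I'll test it by mass spectrometry.

If serine leads, loading the holo carrier construct should add about 87 Da. I'll offer just two equivalents of serine and ATP, since extra residues could mask that shift. Only if both screens fail will I reconsider boundaries, folding or panel coverage.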